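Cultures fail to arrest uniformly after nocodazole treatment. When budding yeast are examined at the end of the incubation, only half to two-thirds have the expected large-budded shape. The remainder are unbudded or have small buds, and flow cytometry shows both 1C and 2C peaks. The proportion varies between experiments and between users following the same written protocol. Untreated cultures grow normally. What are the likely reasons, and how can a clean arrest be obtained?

Most likely the effective nocodazole dose is marginal, so cells escape or never arrest. It dissolves poorly and precipitates readily, which would explain the differences between users.

1. Fix the delivery first. Make a 1.5 mg/ml stock in dry DMSO, freeze single-use aliquots, and check for crystals after thawing. Add it to warm YPD while swirling, giving 15 µg/ml and 1% DMSO. More drug may simply precipitate.
2. Standardize the culture. Dense or recently stationary cultures arrest poorly, as do those in synthetic medium. Start at OD600 0.2 to 0.3 after at least two doublings.
3. Limit the incubation, because cells eventually slip through. Allow about two hours at 30°C, adding another half dose after an hour if needed.

To distinguish these, have two users treat halves of one culture with fresh drug, then sonicate and count samples every 30 minutes for three hours. Aim for at least 90% large-budded cells. A rise followed by a fall indicates escape, whereas a low plateau suggests poor dosing or noncycling cells. If only your strain fails alongside a wild type, check its spindle checkpoint.

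If the arrest remains leaky, synchronize MATa cells with alpha factor and release them into nocodazole. Cdc20 depletion is a good alternative if you don't need microtubules depolymerized.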